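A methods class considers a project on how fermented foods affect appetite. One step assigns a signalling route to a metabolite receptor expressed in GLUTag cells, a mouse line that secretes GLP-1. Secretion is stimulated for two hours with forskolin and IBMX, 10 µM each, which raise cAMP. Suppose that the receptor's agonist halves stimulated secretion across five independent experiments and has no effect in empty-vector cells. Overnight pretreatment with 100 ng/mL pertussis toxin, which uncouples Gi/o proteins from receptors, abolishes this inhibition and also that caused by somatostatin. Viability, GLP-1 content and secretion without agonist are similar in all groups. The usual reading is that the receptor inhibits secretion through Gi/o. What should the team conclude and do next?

Pertussis toxin removes the agonist's effect, which points to Gi/o unless the toxin has merely made inhibition impossible to see. That could happen if overnight treatment damaged the cells, emptied their GLP-1 stores or pushed secretion to a ceiling. Yet viability, content and secretion without agonist are similar across groups, so the same response remains available to be inhibited. The loss of somatostatin's effect, which I know to be largely Gi/o mediated, also shows that the toxin worked in these cells.

Could the agonist be acting on another receptor, or interfering with the GLP-1 assay? Metabolites often have several targets, but either explanation predicts an effect in empty-vector cells, and there is none. Chance is an unattractive explanation for a halving seen across five independent experiments.

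I also wonder whether forskolin and IBMX distort the assignment. Forskolin activates adenylyl cyclase directly, but Gi can still restrain the enzyme, and Gi/o can also inhibit secretion through ion channels or the release machinery. So the experiment does not establish that falling cAMP is responsible. The proposed conclusion makes no such claim, however, and holds under any of those mechanisms. A major contribution from Gz, the toxin-insensitive relative, should have left some inhibition behind, whereas it was abolished.

Introducing a receptor can permit coupling that is weaker at native abundance. That matters for later claims about the intestine and appetite, but this step only asks which route the expressed receptor uses in GLUTag cells. Further controls here would not answer the physiological question.

None of these alternatives survives as a reason to doubt the usual reading, and I am confident in it. The team should conclude that activating this receptor inhibits stimulated GLP-1 secretion through pertussis-sensitive Gi/o proteins in these cells, record the route as assigned, and move on to the next stage of the fermented food project without adding anything to this experiment.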